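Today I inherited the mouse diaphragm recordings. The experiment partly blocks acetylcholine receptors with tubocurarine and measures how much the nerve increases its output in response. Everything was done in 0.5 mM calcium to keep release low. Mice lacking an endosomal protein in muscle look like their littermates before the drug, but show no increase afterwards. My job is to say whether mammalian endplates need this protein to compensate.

First I must repeat this near physiological calcium, at about 1.5 mM, in knockouts and littermates with and without blocker. In flies, compensation can be wholly missing in low calcium and present in higher calcium, even when only muscle was altered and baseline looks fine. That evidence covers one pathway and may not carry over to mice, so I'll have to find out directly.

I'll keep magnesium the same and voltage-clamp cut fibres to avoid twitching and nonlinear summation. Quantal content is mean evoked current over mean miniature current, and it should double if the drug halves the miniatures and compensation is complete. I'll compare drug-free release again too.

If knockouts recover, I'll give the blocker in low calcium, then raise calcium with the blocker still present and record without delay. Full compensation would favour intact induction with calcium-sensitive expression, though a slow bath exchange would blur that inference.

If only littermates compensate at both levels, I can say the protein is needed at both. I still wouldn't know which stage fails.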